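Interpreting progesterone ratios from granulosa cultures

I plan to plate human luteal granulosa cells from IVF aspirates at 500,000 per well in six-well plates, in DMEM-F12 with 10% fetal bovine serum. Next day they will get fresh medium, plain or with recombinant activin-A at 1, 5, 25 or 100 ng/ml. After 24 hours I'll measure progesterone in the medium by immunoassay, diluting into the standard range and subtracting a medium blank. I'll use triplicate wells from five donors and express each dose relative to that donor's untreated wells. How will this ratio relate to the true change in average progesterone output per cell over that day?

Progesterone diffuses out of granulosa cells as it is made, so the blank-corrected amount in fresh medium reflects output per cell multiplied by cell number. Each donor's wells start with equal numbers, and luteinized cells divide very little in a day. Cell death could mimic suppression, but even a 30% fall would require losing roughly a third of the cells early on. Activin-A at 1–100 ng/ml is a signalling dose for these cells, and killing on that scale within 24 hours in 10% serum is implausible. Your ratio should therefore closely track the true change per cell: 0.6 means about 40% less progesterone per cell over that day.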